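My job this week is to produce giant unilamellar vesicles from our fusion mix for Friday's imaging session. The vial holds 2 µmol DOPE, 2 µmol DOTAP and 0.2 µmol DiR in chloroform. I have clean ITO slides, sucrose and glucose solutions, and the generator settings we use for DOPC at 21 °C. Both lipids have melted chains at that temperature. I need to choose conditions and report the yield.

Melted chains do not guarantee separable bilayers. My DiR fraction is 0.2/4.2, nearly 5 mol%, enough to promote links between layers at bench temperature. That probably blocks swelling, and treating it as a charge problem with plasma and a stronger field would still leave me nothing useful.

I need the whole mixture lamellar, so I will electroform for three hours at 3 ± 1 °C, verified at the chamber. This is a practical setting, not a proven optimum. Only then will I tune the amplitude upward, judging yield by the vesicles that sink.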